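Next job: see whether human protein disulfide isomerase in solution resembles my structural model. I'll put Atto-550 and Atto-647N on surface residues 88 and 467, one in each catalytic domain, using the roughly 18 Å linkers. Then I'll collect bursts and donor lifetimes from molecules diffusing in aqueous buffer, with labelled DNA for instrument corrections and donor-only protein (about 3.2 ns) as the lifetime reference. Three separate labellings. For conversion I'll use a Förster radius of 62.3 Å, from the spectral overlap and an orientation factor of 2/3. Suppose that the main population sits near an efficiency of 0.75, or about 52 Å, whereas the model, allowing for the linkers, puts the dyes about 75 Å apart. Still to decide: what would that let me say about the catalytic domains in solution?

Your model predicts an efficiency of about 0.25, so reaching 0.75 needs a ninefold higher transfer rate. These dyes are fairly hydrophobic and could stick or rotate slowly, making the orientation factor differ from 2/3. But explaining the gap that way would require a value of about 6, and the physical maximum is 4. Even perfectly aligned dyes would be only about 70 Å apart. Realistic partial restriction gives a distance error of roughly 10%, far short of 23 Å.

Sticking could also displace the dyes from their modelled average positions. However, each would have to move about 11 to 12 Å directly towards the other. The linkers permit that, but it needs two favourably placed, well-occupied sites, so it is an unlikely explanation for the whole difference. Time-resolved anisotropy would help tighten your uncertainty.

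Domain motion matters more to the wording. If the protein switches shape within a burst, 52 Å is an apparent distance averaged over those shapes. Your lifetimes address this: a fixed efficiency of 0.75 gives about 0.8 ns, and a value clearly longer than linker motion allows would indicate exchange.

You could say that the main solution population brings the labelled sites on the two catalytic domains substantially closer than your model does, by roughly 20 Å between the dyes, so the model does not represent the predominant arrangement under these conditions. One pair cannot distinguish closure from domain rotation, or exclude the modelled shape as a minor or transient state.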